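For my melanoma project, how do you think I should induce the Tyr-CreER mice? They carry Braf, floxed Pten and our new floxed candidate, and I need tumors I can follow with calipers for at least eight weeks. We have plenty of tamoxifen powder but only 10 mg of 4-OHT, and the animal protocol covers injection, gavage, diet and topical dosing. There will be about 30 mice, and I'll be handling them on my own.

Use topical 4-OHT on one spot of back skin. Systemic tamoxifen produces widespread lesions that can force early euthanasia, and 10 mg is ample.

1. Dissolve it at 5 mM (about 1.9 mg/mL) in ethanol, and store dark aliquots at minus 20°C.
2. Clip the back at about seven weeks, when follicles are resting.
3. Under brief isoflurane, apply 2 µL and let it dry, on three consecutive days. Thirty mice need under 0.5 mg altogether.
4. Expect tumors in roughly four to seven weeks, and measure two or three times weekly, blind to genotype.

Pilot a few mice, including candidate wild-type controls, then stagger genotype-balanced batches. If tumors reach your size limit before eight weeks, use a single 1 µL dose. Check for spontaneous lesions before enrolling, because this model leaks.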